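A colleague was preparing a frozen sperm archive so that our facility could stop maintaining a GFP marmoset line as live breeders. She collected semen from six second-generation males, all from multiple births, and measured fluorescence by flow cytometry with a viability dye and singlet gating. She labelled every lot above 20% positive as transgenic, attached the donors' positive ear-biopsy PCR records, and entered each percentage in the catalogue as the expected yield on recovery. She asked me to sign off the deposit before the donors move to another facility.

My review is that the labels need DNA confirmation while the donors are still here. Otherwise, someone may thaw a lot years from now and find that it cannot restore the line.

Her two checks can both mislead in the same animal. Marmosets acquire blood stem cells from their littermates before birth, so an ear biopsy can contain a sibling's transgene. Such a non-carrier can also have well-gated sperm that score above her threshold while testing negative by PCR. Support for that sperm effect is limited and its frequency is unknown, so raising the threshold would be guesswork.

I recommended the following work.

First, she should list every donor with a transgenic or untested littermate as unconfirmed. She should culture his skin fibroblasts, put them through a freeze and thaw, and grow them for at least five more days before amplifying the transgene and a host control gene. To show that this removes blood-derived cells, she should treat cultures from females born with brothers identically and confirm that the Y-linked gene SRY is undetectable.

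Next, she should test sperm DNA from each lot by PCR, including known positives and negatives. Only donors positive in both sperm and fibroblasts belong in the archive as carriers. Those negative in both should not be expected to transmit. Faint or mismatched results call for purified sperm, because immune cells in semen may come from a sibling.

She can then replace the yield column with 1 − 0.5^n, where n counts the donor's inherited, unlinked, hemizygous insertions. A single insertion gives one half. The flow percentage mainly tracks a shift in the whole population's brightness and cannot supply this number. Any mosaic founder added later will need test breeding.

Finally, the recovery instructions should require genotyping offspring from similarly depleted fibroblasts to check the yield, and assessing expression separately in the tissue of interest, since carriers may silence the reporter.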